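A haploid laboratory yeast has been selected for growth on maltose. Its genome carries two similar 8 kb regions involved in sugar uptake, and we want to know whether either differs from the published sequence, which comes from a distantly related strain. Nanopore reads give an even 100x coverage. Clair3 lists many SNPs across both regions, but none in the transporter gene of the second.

Rebuild each region from reads reaching its unique flanks, because only their origin is secure. Where long repeats are dense with variants, other reads can fit the wrong copy better.

Suppose a copy with depth D loses L reads carrying its SNP and gains G carrying the reference base. Then:

Depth = D − L + G

SNP fraction = (D − L)/(D − L + G)

Swapping half preserves depth but halves the fraction, so haploid Clair3 may stay silent. The transporter remains unresolved until anchored reads show unmixed bases. Cross-check with Medaka, though evidence for its advantage is thin.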